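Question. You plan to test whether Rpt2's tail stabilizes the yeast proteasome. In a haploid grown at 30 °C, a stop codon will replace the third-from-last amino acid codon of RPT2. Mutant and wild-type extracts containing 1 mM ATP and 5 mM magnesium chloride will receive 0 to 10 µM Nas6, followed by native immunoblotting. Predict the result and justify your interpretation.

Model answer. Tail mutations can impair gate opening and so distort activity stains, but immunoblotting detects the particles regardless of their activity.

A short truncation is serving as a null, which is risky whenever a working fragment of the binding element survives. Rpt2 lacking just its last residue resists Nas6, possibly because the neighbouring tyrosine still docks, so its tail falsely appears dispensable.

That error requires part of the HbYX docking motif to remain. The motif comprises the final three residues, and this stop codon eliminates all three. The allele can therefore be used as planned.

I expect enough starting 26S to assay. Nas6 should spare wild type, while the mutant loses doubly capped particles and gains free regulatory particle, less markedly than an Rpt3 or Rpt5 tail mutant would. I would read this as evidence that Rpt2's motif helps stabilize the interface.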